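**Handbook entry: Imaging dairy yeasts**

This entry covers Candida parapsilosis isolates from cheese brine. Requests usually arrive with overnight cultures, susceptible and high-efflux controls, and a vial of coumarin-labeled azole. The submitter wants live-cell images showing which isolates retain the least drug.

1. Test both controls in PBS, PBS with 2% glucose, and YPAD first, because this guidance rests on limited C. albicans evidence.
2. Unless that test indicates otherwise, add 1 µM probe to cells growing in YPAD. Rhodamine-style buffer loading can leave susceptible cells unstained, even with glucose.
3. Wash in PBS at two hours, checking the timing with a time course. Longer exposure to this active drug can inflate uptake, probably through membrane damage.
4. Trust dark isolates only beside a labeled susceptible control, since failed loading resembles resistance.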